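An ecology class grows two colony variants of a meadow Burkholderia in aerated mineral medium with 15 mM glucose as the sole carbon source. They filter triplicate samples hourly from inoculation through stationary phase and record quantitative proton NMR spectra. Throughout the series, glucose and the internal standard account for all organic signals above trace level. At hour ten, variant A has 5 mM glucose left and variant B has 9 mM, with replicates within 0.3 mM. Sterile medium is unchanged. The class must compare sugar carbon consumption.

**1. Can the class use glucose loss to estimate consumption?**

Yes. That approach fails when bacteria oxidize glucose and leave gluconate or 2-ketogluconate in the medium. Most of the glucose can then disappear with little carbon consumed, and the acids must be added to the remaining glucose before calculating anything. Burkholderia can behave this way even when its genome has no annotated glucose dehydrogenase.

Here, however, the spectra contain no appreciable organic signals apart from glucose and the standard. Proton NMR would reveal both acids, and hourly sampling across the whole growth curve would catch a substantial temporary pool that a single endpoint could miss. There is nothing to add back, and no further assay is needed.

**2. How should they carry out the calculation?**

First, they take the starting concentration of 15 mM from the uninoculated medium. Second, they subtract the glucose remaining in each flask at the chosen time. Third, they multiply by the six carbons in each molecule, with concentrations in mM:

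Sugar carbon consumed = 6 × [glucose(0) − glucose(t)] mmol/L

For A at hour ten, this gives 6 × (15 − 5) = 60 mmol/L. For B, it gives 6 × (15 − 9) = 36 mmol/L.

Fourth, they repeat this for every sampling time and plot the replicate means and spread against growth. Finally, they check that the carbon in new biomass does not exceed the glucose carbon removed, since the medium supplies no other carbon source.

**3. What may they report?**

They may report that A consumed about 24 mmol/L more sugar carbon than B by hour ten. The 4 mM difference in glucose is far larger than the variation among replicates. They may also treat the time when glucose reaches zero as the time of sugar exhaustion. Consumption includes respired carbon as well as assimilated carbon, so it does not by itself show which variant made more biomass.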